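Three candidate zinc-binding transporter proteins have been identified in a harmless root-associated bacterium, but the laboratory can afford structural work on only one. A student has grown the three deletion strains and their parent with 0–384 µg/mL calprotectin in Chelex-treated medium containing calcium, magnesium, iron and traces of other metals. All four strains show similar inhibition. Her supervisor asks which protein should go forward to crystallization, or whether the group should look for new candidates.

The usual approach ranks mutants by their IC50 shift, but that could discard the best target if another shortage is limiting every strain.

**1. Why can these curves not settle the choice?**

Calprotectin sequesters manganese alongside zinc. A manganese-starved parent gains little from intact zinc transport, so even an important deletion may look harmless.

**2. Which experiment should supply the ranking?**

Repeat the whole titration with 25 µM manganese and no added zinc. The largest dose can hold 384/24 = 16 µM manganese, so the supplement outlasts it. Run controls with neither metal, 25 µM zinc, and both. After viewing the curves, scale growth at about 10–12 hours to each strain's calprotectin-free value in the same medium. Use only converged IC50 fits.

**3. What would justify committing to one protein?**

Favor the candidate whose deletion lags most clearly with manganese alone and recovers with zinc. Confirm it by complementation and with 10–25 µM TPEN in rich medium. Evidence for this design is limited and labs disagree, so test manganese tolerance, doses and timing before rejecting any candidate.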